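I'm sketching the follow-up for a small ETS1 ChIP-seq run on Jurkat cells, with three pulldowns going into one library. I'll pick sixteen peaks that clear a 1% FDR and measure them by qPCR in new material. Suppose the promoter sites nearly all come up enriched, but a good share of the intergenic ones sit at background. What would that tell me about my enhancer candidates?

It would fit a known pattern. Around a quarter of significant ETS1 peaks in data like mine fall outside primary T cell DNase-sensitive regions, almost always distally, and these generally fail qPCR. They're probably mostly false calls, but my failures might simply be low scorers that a stricter cutoff would remove.

Comparing promoters with intergenic sites can't separate accessibility from strength. I need that DNase map, then about ten score-matched pairs of distal peaks, one inside and one outside, tested in two fresh ChIPs. If passing follows score in both groups, I'll raise the cutoff. If only inside peaks pass, I'll filter by overlap.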